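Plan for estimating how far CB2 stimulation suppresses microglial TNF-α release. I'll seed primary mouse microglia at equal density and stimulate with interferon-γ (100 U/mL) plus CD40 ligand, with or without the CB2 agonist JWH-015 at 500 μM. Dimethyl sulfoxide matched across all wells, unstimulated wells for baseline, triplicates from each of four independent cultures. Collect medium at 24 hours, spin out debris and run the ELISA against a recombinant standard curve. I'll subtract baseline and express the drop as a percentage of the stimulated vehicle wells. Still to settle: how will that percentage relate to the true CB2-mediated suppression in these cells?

I need the treated and vehicle wells to differ only in CB2 activation. Matching dimethyl sulfoxide cancels the solvent, but nothing cancels the other effects of 500 μM JWH-015. Its CB2 affinity is roughly 10 to 20 nM, so this dose is tens of thousands of times higher, and about a thousand times its CB1 affinity. Even allowing for serum binding, selectivity is lost. Such a lipophilic compound will probably also precipitate and disturb membranes.

Does equal seeding protect me? It doesn't ensure equal numbers of healthy cells over 24 hours. Injured microglia make less TNF-α, and the ELISA will read that as suppression. Baseline subtraction cannot correct it, and spinning only removes the debris. Losing half the secreting cells early would give roughly 50% inhibition without any CB2 contribution, and damage on that scale is plausible here.

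I therefore expect the percentage to overstate CB2-mediated suppression substantially, possibly approaching 100% even if the true effect is small. I would titrate from about 10 nM to 5 μM, measure viability in the same wells, and count only the suppression at non-toxic doses that disappears in CB2-knockout cells or with SR144528, including an antagonist-only control.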